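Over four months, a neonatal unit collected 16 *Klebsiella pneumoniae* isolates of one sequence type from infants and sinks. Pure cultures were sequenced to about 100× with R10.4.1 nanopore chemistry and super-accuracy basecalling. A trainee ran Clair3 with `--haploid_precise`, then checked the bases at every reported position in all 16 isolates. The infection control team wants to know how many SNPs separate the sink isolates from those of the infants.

**Question 1. Why might the distances be wrong despite the trainee's check?**

Clair3 can label well-supported SNPs heterozygous, and this option discards them. Recounting repairs a site reported in at least one isolate, but a SNP dropped in every carrier is never examined, so distances shrink. Accepting all heterozygous calls would introduce far more false SNPs than it recovered real ones. The candidate list needs a second caller.

**Question 2. How should the trainee redo the analysis?**

1. Map the reads to a close, complete reference.
2. Run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
3. Call the same alignments independently with PACU or BCFtools.
4. Filter each set separately, starting near 0.8 allele frequency and choosing quality cutoffs from its score distribution.
5. Pool sites from both callers and all 16 isolates, and recount each site in every isolate. Assign N unless both strands give a clear majority.
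6. Investigate disagreements by rerunning Clair3 without the haploid option. Restore a heterozygous call only if the second caller and the counts support it.
7. Keep repeats with unique mapping and normal depth, since a blanket mask loses SNPs that long reads resolve.
8. Remove recombination with Gubbins where appropriate, comparing what it removes for each caller.

**Question 3. What should be checked before reporting?**

Compare the callers' actual sites and alleles, because equal distances can conceal different SNPs. Build a tree from each set and leave conflicting branches unresolved. Neither mapping nor assembly always wins, so compare both with Illumina results for some isolates, and check borderline sink links using polished assemblies. These checks matter because evidence for the dropped calls is limited to a few Enterobacterales and one Clair3 version, the pooling and rescue steps are unbenchmarked, and both callers can inherit the same basecalling errors.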